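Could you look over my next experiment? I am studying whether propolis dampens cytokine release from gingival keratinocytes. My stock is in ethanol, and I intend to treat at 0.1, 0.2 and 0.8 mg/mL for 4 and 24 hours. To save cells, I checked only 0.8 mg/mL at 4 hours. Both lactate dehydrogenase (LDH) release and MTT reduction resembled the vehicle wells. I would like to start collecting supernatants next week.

Measure LDH at each working dose first, within one twofold series from 0.0125 to 0.8 mg/mL, at both times. Resinous constituents may precipitate at the top dose, leaving it apparently harmless while doses four to eight times lower rupture membranes. Early MTT can stay high in leaking cultures, so it cannot clear them.

Dilute in ethanol and add equal volumes to medium. Include vehicle and fully lysed wells, and compute release as 100 × (treated − vehicle) / (lysis − vehicle). For each time, keep only tested doses below the first that exceeds 10%, even if higher ones look clean. Extend the series downward if the lowest fails.

Also read cell-free mixtures at 370 nm before and after a short, gentle spin. If the percentage of absorbance lost grows with dose, material is precipitating. Add propolis to lysate to check for assay suppression, and recheck LDH in your cytokine wells.

Evidence for this reversal is narrow, and precipitation is an unproven explanation. Your series will show whether propolis behaves this way.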